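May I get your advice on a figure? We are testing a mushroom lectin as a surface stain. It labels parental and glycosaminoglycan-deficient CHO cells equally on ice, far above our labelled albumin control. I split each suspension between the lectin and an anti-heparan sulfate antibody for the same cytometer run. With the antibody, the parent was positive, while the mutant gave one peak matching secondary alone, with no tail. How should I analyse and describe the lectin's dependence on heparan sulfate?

Go ahead with the standard comparison. Equal binding can deceive when heparan sulfate-producing cells have overgrown a mutant culture, which is possible even at early passage. Your antibody histograms exclude that in the very suspensions you assayed, so subcloning is unnecessary. Subtract each line's unstained median from its lectin median, and plot the corrected values beside the albumin control. State that the lectin binds independently of heparan sulfate under your conditions. Leave open what it does recognise, since this stain gives no information about other glycans.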